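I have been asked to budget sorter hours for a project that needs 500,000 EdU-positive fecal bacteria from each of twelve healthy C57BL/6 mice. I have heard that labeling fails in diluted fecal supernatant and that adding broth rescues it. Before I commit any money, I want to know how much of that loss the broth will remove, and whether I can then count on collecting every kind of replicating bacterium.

Sorting time rises as the labeled fraction falls, and supernatant alone puts that fraction at essentially zero. Mixing it 1:1 with reduced BHI containing hemin removes nearly all of the shortfall relative to pure broth. I can rely on that for these mice.

It will not get me every replicating taxon, because some bacteria grow without labeling. I also still expect the community to shift during incubation, so I must pay for sequencing the whole incubated sample as my enrichment reference.

Nor does the rescue give me a fixed percentage, since cohorts vary. I need to label ours anaerobically with 20 µM EdU for three hours at 37°C, subtract the clicked no-EdU background from the positives, and divide by all DNA-stained cells.

Time then equals target ÷ (fraction × event rate × recovery). Supposing a fraction of 0.1, 2,000 events per second and half recovered, I would need 5,000 seconds per mouse, or about 17 hours altogether.

I will use the mixture and book once I have our measured fraction.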